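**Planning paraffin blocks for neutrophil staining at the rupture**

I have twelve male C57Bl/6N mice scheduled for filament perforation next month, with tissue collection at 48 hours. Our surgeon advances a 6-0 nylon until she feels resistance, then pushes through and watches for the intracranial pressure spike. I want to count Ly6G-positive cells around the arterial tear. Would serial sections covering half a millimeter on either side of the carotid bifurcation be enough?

**Best answer**

Probably not. In C57Bl/6 mice, the tear usually seems to lie in the proximal intracranial internal carotid, where a sharp bend probably sends the filament through the wall. Your surgeon may be feeling that bend, and the pressure spike does not locate the bleeding.

At harvest, watch your scissors and cut flush with the inner opening of the carotid canal. Keep everything through the bifurcation, plus a middle cerebral stump and the proximal anterior cerebral artery, because sites differ between mice. Section from the canal end until you find a breach flanked by intact vessel. If it is missing or reaches the edge, examine the skull base stump, and consider decalcifying bone with artery if this recurs.

Support comes from limited work, mainly in females, and strain or filament size probably matters. Check a few freshly euthanized males first. Advance your filament about 2 mm beyond resistance, leave it in, remove the calvarium, and ease the brain back. Record the exit, then cut the filament before lifting the brain out.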